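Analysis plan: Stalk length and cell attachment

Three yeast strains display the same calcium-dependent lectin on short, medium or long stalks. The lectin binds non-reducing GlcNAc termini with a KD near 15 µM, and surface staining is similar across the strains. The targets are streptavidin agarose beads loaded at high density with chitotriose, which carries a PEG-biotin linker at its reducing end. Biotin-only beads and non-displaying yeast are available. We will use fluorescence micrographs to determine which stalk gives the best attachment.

**Suitability of the beads.** A shortage of reachable ligand can conceal adhesion when an end-binding lectin meets untreated polymeric chitin, whose few chain ends may be buried. Limited chitinase digestion is the remedy in that case. Here, short oligomers are densely anchored by their reducing ends, leaving the recognized ends facing the solution. We will therefore use the beads after ordinary rinsing and compare the strains directly.

**Data collection.**

1. Both bead types will be exchanged into binding medium supplemented with 10 mM CaCl₂.
2. Independent cultures of all four strains will be stained, matched for density and mixed with each bead type at three cells to one bead.
3. Each 200 µL sample will receive 1 mL of medium, be inverted and stand for two minutes. Following another inversion and ten seconds of settling, the supernatant will be discarded. This cycle will be performed twice in total.
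4. An observer unaware of strain identity will count about ten comparable fields per sample. Aggregates away from beads will not be scored as attached.

**Outcome.** We will pool the fields within each sample and compute attached/(attached + free). The culture will be the unit of replication. Because washing removes cells before counting, this value will not be presented as the share of input captured.

**Comparison.** For every culture, we will subtract the value on biotin-only beads from that on chitotriose beads. Differences between stalks will be reported with confidence intervals, alongside the non-displaying baseline. A parallel sample with excess soluble GlcNAc will check sugar specificity.

**Interpretation.** A reproducibly lower score will be read as poorer adhesion by that construct in this brief assay. We will select the stalk with the highest specific attachment, or report no clear preference if the differences are too uncertain to rank.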